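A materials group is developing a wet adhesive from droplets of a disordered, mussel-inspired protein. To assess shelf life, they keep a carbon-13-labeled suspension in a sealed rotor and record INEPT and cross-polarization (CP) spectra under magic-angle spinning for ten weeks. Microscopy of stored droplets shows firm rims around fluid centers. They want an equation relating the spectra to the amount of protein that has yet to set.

The fluid centers matter, because motion there can change. Magnetization decays during the total proton and carbon transfer delays, tH and tC, leaving fractions exp(−tH/T2H) and exp(−tC/T2C). Thus N mobile chains give an INEPT area roughly proportional to N × exp(−tH/T2H − tC/T2C). Faster tumbling lengthens both T2 relaxation times, so lines can sharpen and grow while N falls. CP may appear within hours and plateau while INEPT still rises, so model them separately. Findings vary between laboratories, so check this adhesive by measuring both times and dividing out the exponential.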